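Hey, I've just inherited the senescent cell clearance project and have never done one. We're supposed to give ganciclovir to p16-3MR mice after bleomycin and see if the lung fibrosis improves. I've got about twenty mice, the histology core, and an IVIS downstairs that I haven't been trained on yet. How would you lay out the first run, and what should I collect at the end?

Make the first run a test of whether ganciclovir clears senescent cells, since clearance and reporter signal can be unreliable in this line. I'd use eight bleomycin mice with ganciclovir, eight with vehicle, and four saline controls, balanced by sex.

Have someone experienced give intratracheal bleomycin, around 1.5 to 2 U/kg, and weigh daily with agreed humane endpoints. Randomize by weight loss on day 14, give ganciclovir at 25 mg/kg intraperitoneally on days 14 to 18 and 21 to 25, and harvest on day 28.

Tie off and freeze the right lobes for hydroxyproline and qPCR (p16, mRFP, Il6, Col1a1). Inflate the left with formalin for trichrome and blinded Ashcroft scoring.

Treat IVIS as optional, since lung signal is weak. If you try it, you need coelenterazine, because the reporter is Renilla luciferase.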